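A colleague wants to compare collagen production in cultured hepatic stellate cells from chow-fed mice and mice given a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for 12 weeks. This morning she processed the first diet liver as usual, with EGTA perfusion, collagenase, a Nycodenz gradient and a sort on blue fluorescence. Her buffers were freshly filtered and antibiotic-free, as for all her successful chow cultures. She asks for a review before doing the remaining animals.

Her cultures risk repeated contamination despite good technique. CDAHFD livers probably already contain gut bacteria, which filtering buffers cannot remove. She should add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to every buffer from digestion onward and keep antibiotics in the medium. Sterility is not assured, so she should inspect daily beside identically treated chow and buffer-only wells.

Her blue gate may also mix populations. These fibrotic livers yield fragile, droplet-rich, green-autofluorescent cells that appear to be stellate cells. She should gate them separately and verify their identity.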